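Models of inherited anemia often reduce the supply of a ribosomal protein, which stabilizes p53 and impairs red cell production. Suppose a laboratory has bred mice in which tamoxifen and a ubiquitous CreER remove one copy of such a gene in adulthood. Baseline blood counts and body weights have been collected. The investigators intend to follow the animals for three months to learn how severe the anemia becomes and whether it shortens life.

A survival curve in such a model may depend on where the tamoxifen is placed. The deletion reaches the intestine as well as the marrow and may leave p53 there close to activation. The customary intraperitoneal injection in oil could then provoke gut injury, producing early deaths that get blamed on the disease. Injected controls would remain well, because they experience only one of the two necessary conditions.

This hazard is known from E3-dead MDM2, where subcutaneous delivery can spare the gut without sacrificing recombination. Support comes from few animals, and the roles of oil, local drug exposure and absorption rate are unresolved. Whether it extends to a ribosomal allele must be checked directly.

Start with an approved subcutaneous pilot in a few mutants and Cre-positive wild-type littermates. Animals heavier than 20 g receive 3 mg on the first day and 2 mg on the second, third and fourth. Volume equals dose divided by concentration, so a 20 mg/mL solution requires 150 µL initially and 100 µL thereafter. Choose a fresh site on the back each time and inspect it for seepage.

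Weigh the mice every day. Five and ten days after dosing begins, examine intestinal histology and stain gut and spleen for p53 and p21. Quantify deletion in gut and marrow by allele-specific PCR, since weak induction also produces healthy survivors. Add lipase, ALT and AST to the blood work to detect pancreatic and hepatic damage that weight would miss.

Should mutants sicken around induction, compare the two routes at equal dose and recombination before calling the deletion lethal. Sickness restricted to abdominal injection implicates the procedure, whereas a truly lethal defect will persist with either.

For the full experiment, use both sexes and allow for males lost to tamoxifen-associated hernias near day 60, counting them separately. Finally, measure deletion again, because apparent recovery may reflect regrowth of unswitched cells.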